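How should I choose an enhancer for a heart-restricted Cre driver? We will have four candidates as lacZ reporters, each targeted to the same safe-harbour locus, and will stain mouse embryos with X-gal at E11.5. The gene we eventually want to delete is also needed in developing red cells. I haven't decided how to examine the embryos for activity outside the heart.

Most people would worry first about insertion sites skewing the comparison, but your shared locus takes care of that.

The harder matter is that you will pick a winner for its lack of signal, in a region where tissues crowd together and differ in colour. A stain is easily lost against a dark background, and two adjoining stained structures can pass for one. Either error makes a pattern seem more restricted than it is.

At E11.5 the liver is full of developing red cells and sits just under the heart. Probably for those reasons, its X-gal staining can go unnoticed in whole mounts, even very clean-looking ones. You could choose a "heart-only" enhancer, delete your gene in erythroblasts too, and blame the heart for the phenotype.

So photograph the intact embryos, but section all four candidates before accepting any liver as negative. Embed without xylene, which can dissolve the X-gal product. Take fixed embryos from 70% ethanol through 80%, 95% and three changes of 100%, then through paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, allowing 20 minutes per bath. Cut at 5 µm through both organs. Look for blue without counterstain, and use haematoxylin and eosin to identify the cells, especially the round, dark erythroblasts in the sinusoids. Favour a candidate whose heart stains and whose liver sections are blank in at least two independent embryos.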